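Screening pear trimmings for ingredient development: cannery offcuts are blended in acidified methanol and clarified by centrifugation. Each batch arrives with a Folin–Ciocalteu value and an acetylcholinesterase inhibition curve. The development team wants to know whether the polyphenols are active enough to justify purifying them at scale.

1. Check for protein by reducing 15% SDS-PAGE with Coomassie. Comparable apple extracts retain thaumatin-like protein, near 33 kDa, and that fraction inhibits acetylcholinesterase and monoamine oxidase A. Pear needs its own check.
2. If protein appears, separate it by non-denaturing gel filtration. Continue beyond one column volume, as polyphenols bind the resin.
3. Verify by gel that the phenolic pools are clear of protein, then repeat Folin–Ciocalteu to set doses.
4. Assay pools, protein and starting extract with matching blanks. Base the decision on the pools, because crude activity can overcredit polyphenols.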